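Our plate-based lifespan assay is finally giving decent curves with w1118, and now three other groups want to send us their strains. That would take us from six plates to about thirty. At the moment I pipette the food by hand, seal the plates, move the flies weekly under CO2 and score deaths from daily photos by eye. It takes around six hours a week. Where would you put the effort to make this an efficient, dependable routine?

I'd put the effort into scoring first, then food preparation, and check how often the new strains need moving before promising capacity. Scaled directly, you're facing thirty hours a week, and reading photos is probably the most avoidable part. Time each step for a week to confirm that.

Fix the camera, lighting and plate position with a simple jig, and put a QR code on each plate. Take two or three frames after a tap, and have a script flag wells with no movement on two consecutive days, dating death to the first. You then review only the flagged wells, and your hand-scored photos give you a benchmark for the day-to-day comparison. If nobody can code it, identify dead flies at each transfer and work backwards through the photos for those wells alone.

For food, use a repeating positive-displacement pipette, holding the mix at about 60°C. Pour one batch weekly, let the surfaces dry, and store plates bagged at 4°C. A dispensing robot is only worthwhile at this scale if you can borrow one that handles warm agar.

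Transfers will then be the bottleneck. If weekly proves enough, stagger them as ten plates on each of three days. Keep CO2 exposure brief and consistent, or avoid it by aspirating flies through a cross cut in the film. A printed adapter that aligns old and new plates for flipping is worth trying, but remember that flipping mirrors the well map. A pin jig for punching air holes also saves time and evens out ventilation.

For dependability, spread each strain across plates and positions, include your w1118 in every batch, and ask each group for its matched background control. Quarantine incoming stocks for two generations to check for mites, rear them at controlled density, and agree on sex, sample size and censoring rules beforehand.

I'd go to twelve plates before thirty. Weekly transfers that suit w1118 can leave other strains dying early, probably from condensation in the sealed wells, which looks like a genetically short lifespan. Pilot each strain and sex into old age with weekly and Mon/Wed/Fri changes and a few vials alongside, watching for droplets and wet bodies. Use the schedule the most sensitive strain needs for all groups being compared. That could triple your transfers and mean taking fewer plates at once.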